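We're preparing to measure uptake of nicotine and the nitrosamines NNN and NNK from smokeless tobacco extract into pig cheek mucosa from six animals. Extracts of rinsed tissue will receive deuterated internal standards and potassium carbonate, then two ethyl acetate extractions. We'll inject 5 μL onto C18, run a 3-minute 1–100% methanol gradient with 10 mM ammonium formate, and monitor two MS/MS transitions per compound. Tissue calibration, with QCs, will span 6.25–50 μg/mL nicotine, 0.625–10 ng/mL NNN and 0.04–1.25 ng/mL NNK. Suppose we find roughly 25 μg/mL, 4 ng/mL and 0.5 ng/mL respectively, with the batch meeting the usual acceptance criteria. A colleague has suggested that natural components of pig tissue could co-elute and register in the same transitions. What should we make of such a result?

The useful question is what the exposed samples contain that the calibrators do not. Pig tissue is present in both. An interfering tissue component would have to survive alkaline extraction, co-elute, share the precursor mass and give both fragments in the right ratio. A short gradient makes co-elution plausible, but the whole combination is unlikely. A background common to the tissues would also appear in matrix blanks and distort the lowest calibrators. The results are about 4, 6 and 12 times the lowest standards for nicotine, NNN and NNK. Usual acceptance limits blank interference to 20% of the lowest standard, or about 5%, 3% and 2% of these results. Backgrounds need not cancel between animals, but one would have to be many times larger to matter, and it would have to occur across six pigs to explain the overall finding.

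Exposed tissue also contains other tobacco constituents, and nicotine exceeds the nitrosamines by thousands to tens of thousands of times. Ion suppression is therefore plausible. However, each deuterated standard elutes almost with its analyte and experiences nearly the same suppression, so that error should largely cancel. Nicotine itself has a different precursor mass from either nitrosamine, and its own response is checked by calibrators bracketing the result.

One error that would not cancel is formation of NNN from tobacco-derived nornicotine and nitrite during preparation. That reaction is favoured by acid, however, whereas rinsing removes surface extract and carbonate makes the workup alkaline. A substantial contribution is unlikely.

The result should be accepted as real tissue uptake, giving about 25 μg/mL nicotine, 4 ng/mL NNN and 0.5 ng/mL NNK in the extracts, to be converted to amounts per gram using extract volume and tissue mass. Unexposed tissue blanks and matching ion ratios are sufficient to answer the colleague, and the method needs no redesign.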